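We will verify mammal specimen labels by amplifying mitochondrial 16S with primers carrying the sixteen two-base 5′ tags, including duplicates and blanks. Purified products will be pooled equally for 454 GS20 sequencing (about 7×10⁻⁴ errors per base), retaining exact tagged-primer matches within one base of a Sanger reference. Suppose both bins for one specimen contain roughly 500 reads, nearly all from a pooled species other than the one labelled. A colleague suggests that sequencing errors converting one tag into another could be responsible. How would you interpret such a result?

Using all sixteen two-base tags leaves no unused sequences, so any substitution within a tag produces another valid tag and passes the exact-match filter. Each tag has six such neighbours. The colleague's mechanism is therefore real, and the question is how many reads it can move.

At 7×10⁻⁴ errors per base, about 0.14% of reads will have an error in a two-base tag. With equal pooling and roughly 500 reads per bin, each bin would lose about 0.7 reads and gain a similar number from all its neighbours combined. This rough estimate is generous, because many 454 errors are insertions or deletions, which usually spoil the tagged-primer match and are discarded. Even a tenfold higher error rate at the start of the read would misplace only about seven reads per bin.

The observation requires nearly 500 misplaced reads, hundreds of times the expected number, in each of two bins. Tag errors also could not remove the specimen's own reads, more than 99% of which would remain correctly assigned. Had its amplification simply failed, the bins would be almost empty. Sequencing errors in the tags cannot explain the result.

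The products carrying those tags really do consist mainly of the other species' 16S sequence. With clean blanks and agreeing duplicates, the natural interpretation is that the specimen is mislabelled, or that its tissue or extract was swapped or overwhelmed by other material before the duplicates were set up. Flag the label as contradicted, check whether the other species' bins show a reciprocal swap, and sequence a fresh extract from the original specimen to establish where the mix-up occurred before amending the record. The tag-based sorting itself can be trusted for this purpose.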